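Anyone following amyloid growth would assume that a dim thioflavin T signal means few fibrils. I've been reading that, with a non-ionic amphipol polymer present, amyloid-beta can form plenty of fibrils while the dye hardly brightens. Possibly the polymer coats the grooves where the dye sits. Electron microscopy shows what the dye misses.

What I take from this is that a binding signal counts available sites, and that something I add can change their availability.

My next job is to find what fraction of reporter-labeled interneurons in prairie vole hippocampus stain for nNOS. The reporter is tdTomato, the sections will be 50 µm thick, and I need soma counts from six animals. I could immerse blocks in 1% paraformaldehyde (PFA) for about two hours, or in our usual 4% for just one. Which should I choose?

I'll also be adding a substance that acts on the target before I measure binding, and if it hides sites, I'll mistake concealment for absence. The antibody is my dye and the fixative my polymer, although the chemistry differs. In mice, 4% PFA roughly halves the labeled inhibitory somata that stain, compared with brief 1%, probably by masking epitopes. For voles that is only a suspicion, but it could make me underrate the labeling.

I'll take 1%. The favorable evidence involves both weaker and brief fixation, so I can't count on a quick 4% bath. Two hours is a guess, and I'll also try one and four at 4°C, checking structure and reporter. A 4% block stained alongside should show fewer positives if voles behave like mice. I won't treat pyramidal cells as negatives, since light fixation reveals their nNOS in mice. I'll also record process-only staining, and call the somatic fraction a floor.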